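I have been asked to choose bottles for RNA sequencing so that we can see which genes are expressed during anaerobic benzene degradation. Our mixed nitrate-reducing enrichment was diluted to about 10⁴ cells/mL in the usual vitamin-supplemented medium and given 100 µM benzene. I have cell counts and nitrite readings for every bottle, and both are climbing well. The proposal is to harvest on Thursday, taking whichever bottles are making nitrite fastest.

The sequencing only answers our question if the harvested cells are consuming benzene, and nothing I have shows that. After such a dilution, other community members can multiply and reduce nitrate before the degraders start, apparently by feeding on the vitamins. They can make several tenths of a millimolar nitrite. Dividing that by 15, or by 10 to allow for biomass, could make an untouched bottle look half finished. Benzene loss tends to come when nitrite accumulation slows, so Thursday's plan would probably select the wrong phase.

Subtracting the background will not rescue the conversion, because the later nitrite yield can be several times below theory. Here is what I will do.

1. I will record the present data as nitrate-reducing activity, with probably little or no benzene consumed.
2. Above all, I will measure benzene by gas chromatography before harvesting. I need many replicates, plus uninoculated, benzene-free and vitamin-free controls.
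3. I will measure nitrate and nitrite in those same bottles, plotting nitrite against nitrate consumed and benzene against nitrite. Where the first plot drops below a one-for-one slope, I will check that benzene starts falling.
4. I will group the harvests by fraction of benzene consumed, since one bottle can finish before its twin begins.
5. I will follow likely degraders, such as Peptococcaceae, by multiplying copy-number-corrected 16S fractions by total counts. Density alone cannot identify an active bottle.
6. Assuming denitrification, I will calculate electrons accepted as 2 × nitrite formed + 5 × (nitrate consumed − nitrite formed). The excess over benzene-free controls should approach 30 per benzene lost, less the share going into biomass.

The vitamins' role is inferred from timing, so my controls need to test it. Similar nitrite without benzene would indicate other donors, and less without vitamins would be consistent with their involvement. The harvest date will wait for the benzene readings.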